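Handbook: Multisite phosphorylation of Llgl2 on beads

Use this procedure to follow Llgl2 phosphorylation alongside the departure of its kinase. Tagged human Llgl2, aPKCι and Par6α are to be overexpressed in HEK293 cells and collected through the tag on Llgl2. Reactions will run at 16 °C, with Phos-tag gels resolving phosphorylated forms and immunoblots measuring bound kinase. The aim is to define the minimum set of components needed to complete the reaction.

1. Preload the washed beads with 10 μM ADP and 10 mM MgCl₂. This step matters most. Without it, ATP alone frees most of the kinase in minutes, making regulators seem unnecessary, probably because isolation removes ADP that stalled the complex.
2. Keep a mock-loaded aliquot, and another that receives ADP together with ATP at final concentrations matching the preloaded sample. These separate a loading effect from ordinary competition.
3. Add 100 μM ATP, with or without 1.4 μM Cdc42 Q61L, 100 μM GTPγS and 100 μM Crumbs3 C-terminal peptide. Loaded complexes need both ATP and the regulators to dissociate efficiently.
4. Hold the tubes at 16 °C, since the effect has not been established at 30–37 °C.
5. Collect beads and supernatants at 2.5 and 15 minutes to catch early and completed release. Run both gel types, because release does not identify how many sites are phosphorylated.
6. Compare the aliquots. If simultaneous ADP is equally effective, suspect competition. If only preloading keeps the kinase bound and the regulators free it, use preloaded beads for all reconstitutions.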